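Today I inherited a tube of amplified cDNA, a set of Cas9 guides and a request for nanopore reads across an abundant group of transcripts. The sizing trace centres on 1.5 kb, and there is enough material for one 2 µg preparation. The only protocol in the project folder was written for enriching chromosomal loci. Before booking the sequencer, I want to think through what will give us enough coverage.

That protocol trusts phosphatase to silence the background, but I have twentyfold more ends per microgram than 30 kb DNA would. Their 3′ hydroxyls would probably still catch adapters, costing me upwards of half my pores.

So my first job is adding ddGTP with terminal transferase, for two hours at 37 °C. Once I have heat-inactivated and purified, I can dephosphorylate and cut. I will also digest the lingering Cas9 and inactivate the protease before tailing, for perhaps fourfold more yield. The mechanism is unproven, so I will check early that adapter occupancy is minimal.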